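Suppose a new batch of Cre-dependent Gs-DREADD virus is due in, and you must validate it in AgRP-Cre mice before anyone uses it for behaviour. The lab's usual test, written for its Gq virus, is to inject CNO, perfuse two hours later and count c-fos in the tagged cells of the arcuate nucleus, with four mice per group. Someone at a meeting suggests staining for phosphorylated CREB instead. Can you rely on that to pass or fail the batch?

Yes, in these neurons you can, and it is the usual test that would let you down. Two hours after CNO, Gs-DREADD activation in mouse AgRP neurons raises phosphorylated CREB, or pCREB, with no detectable rise in c-fos. That is a working receptor, one that drives feeding for days. Gq activation does the reverse, giving strong c-fos and no detectable rise in pCREB. So if you follow the Gq protocol, you can end up throwing away a perfectly good virus.

Some of you will object that CREB regulates the Fos gene. It does, but phosphorylating CREB is no guarantee of more c-fos on your slide. If you were injecting another cell type, I would be less confident about either stain and would have you try both before choosing. Here we have the right cells, and we will keep to the right dose and time.

First, leave food in the cages. A 20-hour fast raises pCREB in AgRP neurons by itself, so fasted tissue belongs on a separate slide as your positive control.

Second, run a pilot. Give about three virus-injected mice CNO at 1 mg/kg intraperitoneally, give three saline, and perfuse at two hours. Stain adjacent sections for pCREB and c-fos, alongside known positive tissue for each. If the fluorescent tag is too dim to show you the cells, immunostain it.

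Third, calculate for each mouse the percentage of receptor-positive cells that contain pCREB. Use the difference between groups, and the variation between mice, to size the full experiment. Forget the four per group, since that number belongs to another receptor and another stain.

Finally, run the cohort, adding reporter-only mice given CNO to check for effects of the drug itself. If pCREB rises above both controls, pass the batch, however empty the c-fos sections look.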